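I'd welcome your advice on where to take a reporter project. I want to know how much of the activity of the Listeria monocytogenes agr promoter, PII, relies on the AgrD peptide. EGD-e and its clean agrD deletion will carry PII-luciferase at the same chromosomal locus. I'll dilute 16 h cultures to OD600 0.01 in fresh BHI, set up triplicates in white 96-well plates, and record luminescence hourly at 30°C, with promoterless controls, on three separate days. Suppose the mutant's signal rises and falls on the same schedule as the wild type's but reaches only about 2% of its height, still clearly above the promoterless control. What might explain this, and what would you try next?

The telling detail is that the mutant keeps the wild type's timing while losing about fiftyfold in height. Raw luminescence depends on cell number and growth phase, but a growth defect would have to leave roughly fifty times fewer active cells without shifting the rise or fall. With matched inocula in rich BHI, that is implausible: much slower growth would move the peak, and even a twofold difference in density would leave a twenty-fivefold effect.

So about 98% of peak PII output depends on AgrD under these conditions. That fits positive feedback, in which AgrB processes AgrD, the peptide activates AgrC, and phosphorylated AgrA drives PII. The remaining 2% is probably the basal transcription that primes the loop, perhaps helped by a little peptide-independent AgrA activity. The shared schedule needn't imply a second signal, because both general transcription and the metabolism supporting luciferase decline as cultures enter stationary phase.

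Next I would supply the signal from outside. Give the mutant reporter cell-free wild-type supernatant, with mutant supernatant as the control, or co-culture it with a wild type lacking the reporter. Restored light would show that the missing factor is diffusible, and a titration of synthetic peptide would test whether that peptide suffices. Complementing agrD would tie the defect to the gene. Then delete agrA in the agrD mutant: an unchanged 2% would indicate basal promoter activity, while a further fall would indicate peptide-independent activation by AgrA.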